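A purple ring can remain in a vial after ethanol has supposedly extracted the stain from a bacterial film. Treated films can retain more dye than controls, possibly because their cells pack more densely, so reading only the liquid can hide a real increase.

Similarly, spinning a small batch of delivery vesicles to remove free fluorescent cargo can erase nearly all their signal, probably because few vesicles are recovered. A working carrier then seems useless. In both cases, handling keeps the evidence from reaching the instrument.

**Exercise**

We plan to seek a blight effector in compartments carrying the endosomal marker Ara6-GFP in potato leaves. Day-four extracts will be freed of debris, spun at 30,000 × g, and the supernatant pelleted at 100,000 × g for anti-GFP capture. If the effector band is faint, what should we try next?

**Solution**

Only one portion of the extract is tested, so a weak signal may mean that the target went elsewhere. The first pellet corresponds to the stained vial, and the clearing spin to the costly cleanup. Losing large endosomes there would understate the association.

In blight-infected Nicotiana benthamiana, effectors co-purify chiefly from the 30,000 × g pellet, probably because they travel in larger compartments. This holds even when both crude pellets contain bait and effector. Potato needs checking, so try the slower pellet next, alongside the faster. Resuspend each without detergent, capture separately, and compare total effector and effector per captured Ara6 from equal leaf weights.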